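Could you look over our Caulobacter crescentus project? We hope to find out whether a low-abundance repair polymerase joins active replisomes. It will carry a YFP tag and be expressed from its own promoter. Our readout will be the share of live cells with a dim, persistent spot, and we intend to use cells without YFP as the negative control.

Your negative control contains no YFP, so it cannot expose spots from the tag itself. In growing E. coli, unfused Venus under the recG or rep promoter gives persistent, fork-like spots in about 30% of cells. Findings differ between labs, and whether Caulobacter behaves similarly is unproven, so start by checking.

Remove the polymerase coding sequence from your fusion, keeping its expression signals, and image this YFP-only strain identically. Image non-replicating fusion cells too. Accept replisome binding only if the growing fusion surpasses both controls by more than your replicates vary.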